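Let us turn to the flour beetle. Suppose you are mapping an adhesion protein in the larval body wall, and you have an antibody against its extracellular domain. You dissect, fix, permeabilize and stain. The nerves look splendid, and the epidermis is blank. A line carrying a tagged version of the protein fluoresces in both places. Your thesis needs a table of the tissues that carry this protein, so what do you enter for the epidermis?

Enter nothing yet. Those nerves show only that the antibody works in nerves. In fly larvae, fixing first can leave epidermal Basigin invisible while neurons and neuromuscular junctions stain well. The epidermal pattern appears when the antibody goes on before the fixative, for reasons still unknown.

So try reversing the order. Cover living tissue with primary, at 1:100 in detergent-free saline, for 15 minutes at room temperature. Give it three 3-minute PBS rinses, fix in 4% paraformaldehyde for 18 minutes, then wash, block and add secondary. Image it beside fixed-first and no-primary samples at the same settings.

Treat detergent as a second question. Rat anti-Basigin reportedly needs Tween-20 instead of Triton X-100, although that swap alone does not restore the epidermis. All this rests on qualitative experience with one antibody, so test both orders with both detergents in your beetle.

Remember, too, that live labeling misses intracellular protein and can cluster surface protein. Check any new pattern against your tagged line, and ideally against a knockdown, before filling in the table.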